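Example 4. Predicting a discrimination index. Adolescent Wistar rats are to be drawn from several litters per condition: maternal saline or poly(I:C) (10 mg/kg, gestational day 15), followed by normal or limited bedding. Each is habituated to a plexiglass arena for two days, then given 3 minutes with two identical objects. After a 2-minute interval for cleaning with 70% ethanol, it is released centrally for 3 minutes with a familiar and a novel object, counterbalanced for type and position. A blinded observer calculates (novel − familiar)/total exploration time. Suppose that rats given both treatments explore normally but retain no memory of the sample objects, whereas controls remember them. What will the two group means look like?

I'll follow a rat through the session. After two days of habituation, the arena is familiar enough for the objects to attract its attention. It investigates them for part of three minutes, is lifted out, waits two minutes and is put back. The handling may arouse it briefly, but a control rat returns with a very recent memory, and the three-minute test catches the period when novelty is most attractive. A rat with no memory meets what are, to it, two new objects.

Could that rat still prefer one? It might favour a side of the arena, and this could move its own score considerably. To shift the group mean, though, the favoured side would have to coincide consistently with the novel object. Position is counterbalanced and release is central, so I expect side preferences to add scatter and largely cancel. The same goes for liking one type of object.

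I also wonder what it smells on returning. Two minutes is short enough for some ethanol odour to linger, or its own scent might survive on a sample object. Either would need to distinguish the two objects consistently to mimic memory. Cleaning should remove most scent marks, and with both objects wiped alike, residual ethanol gives no directional cue. It could discourage exploration generally, but these rats are stated to explore normally.

I therefore expect the combined-treatment rats to divide their time about equally, giving a mean index near zero, with individuals on either side. Memory loss would not make the mean negative, since preferring the familiar object also requires recognising it. Controls should have a clearly positive mean, roughly 0.2 to 0.4 as an illustrative estimate, which corresponds to spending 60 to 70% of their exploration time on the novel object.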